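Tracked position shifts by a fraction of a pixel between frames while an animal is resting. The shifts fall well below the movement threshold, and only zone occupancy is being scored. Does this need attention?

No, that's normal tracking noise, caused by small fluctuations in pixel brightness, and it has essentially no effect on time spent in each zone. You can keep your current settings.

The one exception is an animal resting exactly on a zone boundary, where its position can flicker between the two sides. That matters mainly if you also count entries, and you'd see it as a burst of visits lasting only a frame or two. In that case, require the animal to stay in the new zone for about half a second before a crossing counts, and apply the same rule to every recording.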